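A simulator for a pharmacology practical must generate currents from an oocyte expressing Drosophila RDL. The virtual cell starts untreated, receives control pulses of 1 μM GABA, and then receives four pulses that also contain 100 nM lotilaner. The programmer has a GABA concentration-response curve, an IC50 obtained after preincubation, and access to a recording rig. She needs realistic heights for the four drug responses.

Most people would first let the current decay exponentially from 100% toward the level implied by the IC50, here roughly 30%. To see why this fails, consider how the current arises.

Let f be the fraction of receptors with drug bound, and let r be their mean current relative to unbound receptors at the same moment in a pulse. The normalized response is

R = (1 − f) + fr = 1 + f(r − 1).

Binding speed governs f, but the direction of the effect depends on r. The exponential model assumes that r is always below one, although preincubation establishes this only after sustained exposure. With lotilaner under these conditions, the first peak is about 130%, so r must initially exceed one. Movement from a potentiating position to an inhibitory site could explain this, but that idea is untested.

R must therefore be measured over time, which leads to these steps.

1. An increase needs headroom, so choose GABA around EC10 or below. This also limits desensitization.
2. Since f must start at zero, use a never-exposed cell.
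3. The ratio needs a stable denominator, so give five 30-second GABA pulses at one-minute intervals.
4. First contact must be visible, so deliver drug and GABA simultaneously for two to five pulses on that schedule.
5. Since R changes within and between pulses, calculate 100 × test current / corresponding last-control current separately for every peak and pulse end.
6. To exclude artifacts, confirm that fipronil inhibits in pulse one and that chirally pure inactive enantiomer stays within about 10% of control.
7. Determine potency in other cells, with about 75 seconds of preincubation per concentration and GABA near EC50.

The simulator should draw peaks near 130%, 70%, 70% and 70%, with the first sagging to just above control by 30 seconds. These values have a narrow evidential basis, so other settings need their own recordings.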